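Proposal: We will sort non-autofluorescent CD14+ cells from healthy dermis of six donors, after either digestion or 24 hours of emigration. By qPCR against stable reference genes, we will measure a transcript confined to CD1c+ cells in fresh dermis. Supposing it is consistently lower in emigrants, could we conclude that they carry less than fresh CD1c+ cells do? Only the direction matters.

Review: One sample includes everything, while the other admits only cells that move. When membership changes, an average is pulled toward whichever members are favoured. In dermis, CD1c− macrophages can stay behind while CD14+CD1c+ dendritic cells leave, so dendritic genes seem to rise. Laboratories disagree on this, and anyone claiming a rise should check retention and sort double positives from both preparations.

Your transcript, however, belongs to the CD1c+ cells. Macrophages can only dilute it in the digest, so fresh CD1c+ cells contain at least as much as that sample indicates. Emigrants that fall below the diluted value must also fall below the undiluted one. Your conclusion would stand, so proceed with the CD14 gate as written.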